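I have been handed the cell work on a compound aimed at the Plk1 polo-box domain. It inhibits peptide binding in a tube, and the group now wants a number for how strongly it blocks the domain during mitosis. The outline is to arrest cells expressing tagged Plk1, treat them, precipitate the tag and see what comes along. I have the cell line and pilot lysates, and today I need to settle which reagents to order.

I should read out phosphorylated PBIP1/CENP-U and put a compound-resistant Plk1 next to the wild type.

My reason is that a missing partner might have been displaced, or might simply have lost its docking phosphate. BubR1 and Bub1 tempt me because Cdk1 primes them, which sounds independent of my target. But Plk1 feeds back on Cdk1 activation, and that is the likely reason these partners can drop by a third, or even beyond half, without being competed off. I cannot count on nocodazole plus okadaic acid to stop it. I would be crediting all that loss to direct binding.

Plk1 primes PBIP1 itself, so I need an antibody that picks up those modified forms and a gel that spreads them out. For every precipitate, I will take the retarded band minus background over the bait band and call it R. Treated R over vehicle R gives F, and 1 − F is my apparent block.

Could self-priming fail as well? It could, since these ligands sometimes affect kinase activity. I will therefore track phosphorylated and underphosphorylated PBIP1 individually in the inputs, and back off on time or dose if the former declines. The mutant will not settle this for me, because it can keep phosphorylating PBIP1.

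To design that mutant, I must ask where our compound sits. If it is the pocket between W410 and F559, I can use F559D. Otherwise I need another contact residue. Either way, the purified protein has to bind phosphopeptide and resist inhibition before I trust it.

In cells, I hope to see F drop only with wild type. Whatever comes off a fully resistant bait counts as indirect or off-target. I can offer 1 − F(wild type) / F(resistant) as an untested estimate, valid only if indirect effects scale both lines alike.

Support for this is slim, and not every lab sees the same thing. I will blot BubR1 on the mutant and find out for myself.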